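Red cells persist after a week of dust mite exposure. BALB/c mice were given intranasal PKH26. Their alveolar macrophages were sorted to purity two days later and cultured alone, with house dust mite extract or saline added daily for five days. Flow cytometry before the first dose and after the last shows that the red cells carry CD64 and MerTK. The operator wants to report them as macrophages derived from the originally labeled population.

Report them that way, using the starting and final checks you already have. Extra sampling during challenge is needed when allergen is given to a living mouse, where lung dendritic cells can briefly acquire the dye and be mistaken for resident macrophages. Here the macrophages were purified before they met any allergen, so the wells contain no dendritic cells to take up label, and no new cells can be recruited. Set the threshold with unlabeled, extract-treated macrophages as usual, and give the labeled count and fraction for each condition.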